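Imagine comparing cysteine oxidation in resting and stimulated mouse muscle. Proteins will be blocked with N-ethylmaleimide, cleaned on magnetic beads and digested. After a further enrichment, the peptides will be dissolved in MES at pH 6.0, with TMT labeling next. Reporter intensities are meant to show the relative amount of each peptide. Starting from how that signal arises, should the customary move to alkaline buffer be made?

A hasty result from unadjusted samples would mistake poor labeling for low abundance. Reporter signal is proportional to peptide amount multiplied by the fraction labeled, so it tracks amount reliably when that fraction approaches one. TMT reacts with unprotonated amines, which are scarce at pH 6.0.

Raising the pH is needless for SP3 bead capture from mammalian lysates in MES, SDS and Triton X-100. These samples, though, are peptides awaiting an amine reaction, with capture already behind them. Bring them to about pH 8.5 with HEPES, then add TMT.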